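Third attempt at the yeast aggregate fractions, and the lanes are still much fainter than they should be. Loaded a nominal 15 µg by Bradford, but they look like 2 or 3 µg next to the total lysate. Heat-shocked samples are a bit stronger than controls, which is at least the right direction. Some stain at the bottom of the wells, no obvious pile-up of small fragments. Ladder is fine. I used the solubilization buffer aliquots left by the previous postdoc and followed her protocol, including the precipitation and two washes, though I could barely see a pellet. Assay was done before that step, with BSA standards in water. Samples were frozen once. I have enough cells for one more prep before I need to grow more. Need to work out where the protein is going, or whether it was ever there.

My best bet is that I'm losing protein at the precipitation and washes, but the 15 µg is also suspect. I measured it before that step, against BSA in water, so I haven't measured what I loaded.

1. The pellet may be getting lost. Dilute protein precipitates poorly, and a tiny pellet is easily aspirated. If this is TCA, I can add 0.02% deoxycholate as carrier before 10 to 15% TCA, ice for 30 minutes, spin at top speed for 15 minutes, and wash once with cold acetone. Concentrated urea needs diluting first.

2. The protein may never have been there. Detergent can give a false Bradford signal, and unstressed cells should have little aggregate anyway. I need a buffer-only blank and standards in the same buffer.

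3. The pellet may not be redissolving, which fits the stain in the wells. I'll make fresh buffer, air-dry only briefly, and dissolve in 8 M urea, 2% SDS and 50 mM DTT, buffered with Tris, for 30 minutes at 37 °C without boiling.

Degradation or the single freeze seems unlikely to explain a fivefold shortfall.

Before touching the last cells, I'll read the old buffer alone in the Bradford. Strong color would mean the loading figure was inflated. Then I'll put 15 µg of total lysate in that buffer, take it through the precipitation, and run it beside an untreated 15 µg. A faint lane means handling loss, and signal recovered by rinsing the emptied tube with hot SDS buffer means poor redissolving. Any leftover unprecipitated fraction goes on the same gel.

If that fraction is in guanidinium chloride, it will precipitate SDS, but enough protein can still enter a Laemmli gel. I'd use a separate gel, with all samples at about 3 M before adding 5× sample buffer. I'd run at 80 V until precipitate forms in the wells and the dye enters the stack, then switch off, flush the wells and replace the running buffer. Recovery is uncertain, so I'd include lysate with and without guanidinium, well apart.

For the real prep, I'll skip precipitation and dissolve the washed aggregates directly in 30 to 50 µL of fresh urea/SDS buffer, saving a little of every fraction. I'll load equal cell equivalents, since equal protein would hide the heat-shock difference. If it's still faint, I'll silver stain and scale up, so I should start a culture now.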